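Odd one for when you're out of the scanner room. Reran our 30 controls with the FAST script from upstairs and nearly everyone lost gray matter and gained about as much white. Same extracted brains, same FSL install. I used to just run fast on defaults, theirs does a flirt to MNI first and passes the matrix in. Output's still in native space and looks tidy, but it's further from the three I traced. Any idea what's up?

It's almost certainly the priors. Passing that matrix with -a makes FAST initialize from MNI tissue maps. That alone can shift gray into white, even with good registration, while the output stays in native space.

Check the direction too, because FAST wants MNI-to-native. If the script passes the flirt-to-MNI matrix straight in, the priors are misplaced, and it needs inverting with convert_xfm -inverse. Also look for -P, which uses priors throughout, and any other changed flags.

Run your three traced brains through their script without -a or -P, then with the matrix corrected if needed. The first should restore your old numbers. Unless priors match your tracings better, keep your defaults for all 30. If you want priors, average age-matched, prior-free segmentations (MNI-seeded ones pass on the bias) and test them with -A, -a and -P. If the priors or matrix were at fault, tell upstairs, since their volumes may be off too.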